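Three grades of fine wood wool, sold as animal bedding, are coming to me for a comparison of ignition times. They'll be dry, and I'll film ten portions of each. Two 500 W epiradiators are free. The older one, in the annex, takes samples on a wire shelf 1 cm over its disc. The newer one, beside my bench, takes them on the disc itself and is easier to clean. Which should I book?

The real difference is how hard each rig drives the sample. If a test is harsh enough to make everything react immediately, it can't say what reacts most readily. Slender shavings should warm almost as soon as they touch a hot surface, so I suspect the newer rig would make three different grades look like one.

I'll book the annex. Fine grass leaves can flame instantly on a 500 W disc, and give usable delays of about 1–4 s with the reduced heating on mesh 1 cm above. I'll check that the shelf is at the corresponding 370–400 °C. Those figures belong to grass, so I'll pilot the finest and coarsest grades, adjusting the shelf until both flame and even the finest takes well beyond placement time.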